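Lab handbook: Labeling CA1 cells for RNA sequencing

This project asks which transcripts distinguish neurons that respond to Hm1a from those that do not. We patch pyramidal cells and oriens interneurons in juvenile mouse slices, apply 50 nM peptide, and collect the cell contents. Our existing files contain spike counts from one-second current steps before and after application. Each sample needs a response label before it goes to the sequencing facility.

Base the labels on synaptically evoked spikes. Step counts can stay constant in responsive neurons, which would put those cells in the wrong expression group.

1. Cut angled parasagittal slices to preserve connections. Record in current clamp near −60 mV, with no more than 50 pA of holding current and no synaptic blockers.
2. Stimulate the Schaffer collaterals. They excite pyramidal cells, which then recruit oriens interneurons. Use the alveus to bypass that relay.
3. Tune the shock until ten deliveries at 1 Hz give four to six spikes. At this level, small voltage changes decide whether the cell fires.
4. Collect fifty trials before Hm1a and fifty after, **without changing the intensity**. The probability change determines the label. Expect increases in wild-type pyramidal cells as well as interneurons, despite intact inhibition.
5. Calculate SE = sqrt[(p1(1−p1) + p2(1−p2))/n], where p1 and p2 are the two probabilities and n is the number of independent trials per condition. Fifty trials give about 0.10, whereas ten give about 0.22, too noisy for individual labels.
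6. Call a response when the increase exceeds both two standard errors and the range in time-matched vehicle recordings. This rule is unvalidated, so measure drift on your own rig. Label other cells "no response detected."
7. Restore 50% firing and divide the new intensity by the old. A ratio below one supports increased excitability.
8. At matched probability, read threshold where dV/dt reaches 10 mV/ms. Expect it to fall roughly 3 mV in alveus-driven interneurons. Cross-check with 10 ms somatic pulses at rheobase, which detect the drug but can miss genotype differences.
9. Track the fiber volley and field EPSP slope throughout, because upstream effects could be mistaken for properties of the harvested cell.

Do not read the labels as NaV1.1 abundance. Interneurons with one defective gene copy can respond normally, and NaV1.2 or NaV1.3 may contribute.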